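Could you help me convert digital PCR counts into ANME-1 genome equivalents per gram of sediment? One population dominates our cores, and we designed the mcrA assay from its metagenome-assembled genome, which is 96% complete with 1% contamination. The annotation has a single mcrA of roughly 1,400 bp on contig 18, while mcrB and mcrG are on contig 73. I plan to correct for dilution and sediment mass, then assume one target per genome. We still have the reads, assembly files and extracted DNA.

Establish the number of targets per genome first, because your estimate could be about twofold too high. Full-length mcrA is around 1.7 kb. Some ANME-1 also carry a very similar copy about 300 bp shorter, which may be the only one annotated when a contig ends inside the operon copy. Good completeness and contamination scores cannot exclude this.

1. Locate each mcr gene relative to its contig ends. If contig 18 continues on both sides of mcrA, a boundary did not shorten it.
2. Examine that gene's surroundings for flanking XerC/XerD-type tyrosine integrases, sometimes accompanied by COG4090 genes.
3. Most importantly, take every base from mcrG to the end of contig 73 and run a six-frame search, such as blastx, against full-length ANME-1 McrA. Try nucleotide alignment if the stretch is tiny. Predicted proteins will not reveal an uncalled remnant.
4. Place any hit and the short gene on a full-length reference. Covering the same positions, beyond assembler overlap, with different neighbors indicates two loci. A short gene that runs off its contig and complements the hit may be one split gene.
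5. Check junction-spanning reads and the assembly graph. Similar depth and ANME-1 affiliation for both contigs argue against misbinning.
6. Check your primer and probe sites in each copy, recovering the missing operon sequence by PCR or long reads. The two-copy arrangement is known only from metagenomic assemblies, so this also provides useful confirmation.

Then calculate genome equivalents per gram = target copies in the whole extract ÷ (grams extracted × n), where n is the number of amplifiable loci per genome. Use 2 if both copies amplify and 1 if only one does. Nearby copies can share a partition, so separate them with a restriction digest that spares the amplicon.

If too little sequence follows mcrG to search, report copy number as unresolved and show both estimates.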